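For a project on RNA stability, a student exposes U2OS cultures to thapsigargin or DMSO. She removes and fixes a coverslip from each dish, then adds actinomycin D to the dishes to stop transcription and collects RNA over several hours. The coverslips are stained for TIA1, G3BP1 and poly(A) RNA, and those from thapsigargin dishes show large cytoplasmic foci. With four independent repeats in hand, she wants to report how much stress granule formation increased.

Start from what the microscope counts. A cell scores positive if it contains stress granules or other assemblies carrying the same markers. Write the positive fraction as P = G + L, where G is the fraction with stress granules and L is the fraction with only lookalikes. The treatment effect is then ΔP = ΔG + ΔL.

Two difficulties follow when transcription, splicing or export is perturbed before imaging. First, ΔL can be positive, as it is with madrasin. Separating the terms then requires staining for eIF3b, eIF4B and RPS6, testing sensitivity to cycloheximide and ISRIB, and measuring eIF2α phosphorylation. Second, G is almost zero in resting controls and cannot fall further. A treatment that disables assembly can therefore give a positive ΔP. Exposing the defect requires challenging both pretreated and control cells with a stressor.

Actinomycin D would raise this concern, since blocking transcription can suppress granules. However, these coverslips were fixed before it was added. The imaged cells met only DMSO or thapsigargin, a standard inducer of canonical granules through eIF2α phosphorylation. There is no reason to expect an appreciable ΔL, and a baseline near zero is well suited to measuring induction. Thus ΔP ≈ ΔG, and the ordinary analysis holds.

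1. Set one size and intensity threshold for cytoplasmic foci, and one rule for calling a cell positive.
2. Score randomly chosen fields with the treatment labels hidden.
3. Calculate P for each coverslip as positive cells divided by all cells scored.
4. Subtract the DMSO value from the thapsigargin value within each repeat.
5. Report the mean of the four differences with a 95% confidence interval, given by the mean ± 3.18 × s/√4, where s is their standard deviation.

She can describe the result as thapsigargin-induced stress granule formation.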